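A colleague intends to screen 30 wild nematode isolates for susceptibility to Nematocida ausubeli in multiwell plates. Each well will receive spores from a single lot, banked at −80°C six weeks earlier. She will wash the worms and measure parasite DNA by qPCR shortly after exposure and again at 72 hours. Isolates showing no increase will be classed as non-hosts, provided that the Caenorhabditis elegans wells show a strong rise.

The weak point is the rule for accepting a run. After a month at −80°C, these spores can infect essentially all C. elegans while failing in Oscheius tipulae, which is barely susceptible to fresh ones. That loss is known from plate infections, but it deserves a check in wells too, since qPCR cannot detect growth that never began. A strong rise in C. elegans would leave the flat wells unexplained.

I recommend two main changes. First, purify spores from live infected cultures, count them, and dispense equal doses into replicate wells within two hours of extraction. This is the best bet, though it has not been proven superior side by side. Second, put a known susceptible O. tipulae strain on every plate, along with C. elegans and spore-free wells.

If either positive control stays flat, she should examine host strain, dose and extraction before interpreting other flat wells. Any rise obtained with the banked lot still counts, but she should repeat its negatives with fresh spores before classifying those isolates.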